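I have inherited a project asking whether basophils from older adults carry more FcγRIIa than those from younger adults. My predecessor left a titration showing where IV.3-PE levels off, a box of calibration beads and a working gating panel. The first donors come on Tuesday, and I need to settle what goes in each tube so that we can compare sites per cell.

At that plateau, IV.3 will also label the basophils' plentiful FcγRIIb, so an apparent age difference could belong to either receptor. Diluting would undercount FcγRIIa. Blocking FcγRIIb once in a pilot won't do, since donors vary. Every measurement tube gets validated Fc block, then unlabeled aglycosylated 2B6 at 10 µg/mL for about 15 minutes on ice with azide, then IV.3 without a wash. The evidence across labs is uneven, so I will check that 2B6 removes nearly all B-cell staining while the monocyte signal holds steady.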